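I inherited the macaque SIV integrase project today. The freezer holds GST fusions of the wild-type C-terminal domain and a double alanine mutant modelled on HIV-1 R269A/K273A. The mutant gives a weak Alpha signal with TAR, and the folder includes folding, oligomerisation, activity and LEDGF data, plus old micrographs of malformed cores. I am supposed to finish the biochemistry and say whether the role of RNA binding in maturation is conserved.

Before I blame RNA, I need to know what else those residues bind. In HIV-1 they also bind INI1/SMARCB1, and the double mutation damages both interactions about equally. Nothing in the folder would detect that, since a folded, active protein can bind LEDGF and still have lost INI1. I cannot assume the overlap carries over to SIV, so I will test it with HIV-1 domains alongside.

First I will make His-SUMO-INI1 183–304, as the shorter 183–265 piece binds badly. Then comes the deciding experiment, with each GST fusion tested against INI1 and biotinylated TAR in parallel Alpha assays. Wild-type titrations will give me subsaturating concentrations. I want about 100 mM NaCl, because 500 mM would weaken only the RNA arm.

I will express retention for each partner as (mutant − background)/(wild type − background). HIV-1 W235F should keep both interactions and W235E should lose both, which tells me whether the plate worked.

Next I will titrate TAR against INI1 binding and INI1 against TAR binding, using wild-type domain and four-parameter fits. Similar IC50 values, with little competition from an unrelated stem-loop, would support a shared site. They would not be affinities or proof of structural mimicry.

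Finally, I will repeat the comparison by full-length pull-down and ask for archived, inactivated virion lysates to blot for INI1 at equal particle loading.

I will write "RNA-selective" only if INI1 binding stays near wild type, allowing for replicate variation and the behaviour of W235F. If both interactions drop, I can say only that the surface matters in both viruses. Naming RNA would take a separating mutant or independent evidence. I will not propose INI1 depletion as a shortcut, since in HIV-1 it impairs particle production.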